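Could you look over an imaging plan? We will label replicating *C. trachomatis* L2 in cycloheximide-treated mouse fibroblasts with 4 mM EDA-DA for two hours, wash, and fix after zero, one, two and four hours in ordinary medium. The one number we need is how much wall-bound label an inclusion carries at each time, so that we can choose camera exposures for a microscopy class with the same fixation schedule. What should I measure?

Measure background-subtracted total fluorescence per inclusion, using the schedule you have.

This sort of time course misleads people when they use it to argue that peptidoglycan is long-lived. Usable EDA-DA label remains after washing and can still enter the wall, so an unchanging total cannot tell them whether the material stayed or was replaced.

Your exposure settings depend only on how much label is present at fixation. A probe molecule incorporated after the wash counts just as much as one incorporated before it. Ordinary medium gives you that net amount directly, whereas an MreB inhibitor would remove the signal your students are meant to photograph.

Click-stain all the time points together, with an infected, probe-free coverslip for background. Image them at identical settings below saturation, and sum the signal through each whole inclusion, since the mean falls as inclusions enlarge. Note the brightest pixels too, so that the class images will not clip. Plot the totals as net wall label retained, and choose your exposures from that series.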